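Sorting on the surface proteins CD31 and CD144 is intended to recover heart-lining cells from stem-cell cultures. Blood-vessel cells display both proteins too, so they enter the same tube, adding vessel genes to the profile and diluting the genes of interest.

Likewise, PCR primers used to survey one diatom genus also amplify a member of another genus in Arctic water. Its product is of plausible length, so the survey gains a false species. In each case, the selection rule covers more than its name promises.

**Problem**

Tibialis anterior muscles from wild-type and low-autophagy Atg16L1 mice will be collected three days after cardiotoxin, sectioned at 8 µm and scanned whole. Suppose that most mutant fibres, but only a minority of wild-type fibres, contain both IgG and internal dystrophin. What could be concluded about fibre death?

**Working**

A staining rule is assigning identity in an altered tissue, where additional populations may satisfy it and inflate the tally.

| Rule | Intended | Also included |
|---|---|---|
| CD31 and CD144 | Heart lining | Vessel cells |
| PCR product | One genus | Another diatom |
| IgG and internal dystrophin | Dead fibres | Leaky fibres |

Concluding that most mutant fibres died could therefore greatly exaggerate the loss. Agreement between two markers settles nothing when both populations carry both.

**Answer**

The result would establish greater permeability and leave death unresolved. Limited evidence indicates that fibres in these mutants can show both signs across most of a section and survive. Classify positive fibres of normal size and shape, with peripheral nuclei and no surrounding infiltrate, as leaky. Report leaky and necrotic fibres separately, as percentages of all fibres. Because fate unfolds over time, also sample around day 6, looking for full-sized, peripherally nucleated survivors or small, centrally nucleated replacements.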